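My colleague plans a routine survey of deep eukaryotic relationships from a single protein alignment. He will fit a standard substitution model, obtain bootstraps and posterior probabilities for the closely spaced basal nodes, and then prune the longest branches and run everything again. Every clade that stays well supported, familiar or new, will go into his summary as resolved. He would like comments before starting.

The plan is fine for independently established lineages, but its rule for new ones is too generous. Eukaryotic RPB1 trees show that slowly evolving sequences can make an unexpected clade with high support before and after pruning. The mechanism is undecided, and he should be ready for the same pattern in his protein.

The essential revision is to test each novelty against other genes where the taxa concerned are not exceptionally slow. Shared derived indels or intron positions also help, though their absence says little, and those in his original gene could have been transferred with it.

I would also have him rank the sequences by their unique substitutions at otherwise constant sites, using each lineage's shortest branch and treating small differences as ties. Only one member of the questioned clade should be present per count, to prevent masking by relatives. A membership drawn wholly from the slowest sequences makes the support untrustworthy, without disproving or explaining the clade.

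I recommend proceeding, with new clades marked unresolved by this gene unless outside evidence confirms them.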